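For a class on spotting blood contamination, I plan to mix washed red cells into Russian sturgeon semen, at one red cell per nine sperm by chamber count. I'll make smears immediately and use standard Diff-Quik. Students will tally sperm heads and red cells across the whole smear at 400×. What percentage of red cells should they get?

Best answer: The usual worry is that large cells collect at a smear's edges, but sampling the whole smear covers that.

You are also reading cells after a treatment that may reshape them, which biases any answer resting on their dimensions. Standard Diff-Quik does swell this species' sperm heads despite fixation, and it leaves the tails unseen. Changing the timing hasn't solved both faults, which is why people measuring these cells should use Spermac.

Your students, though, are only counting. A swollen head is still one head, and it is easily told from a large, oval fish red cell with cytoplasm around its nucleus. They don't need to see the tail either. Keep your Diff-Quik schedule, have each student count a few hundred cells, and expect about 10% red cells, with ordinary sampling scatter.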